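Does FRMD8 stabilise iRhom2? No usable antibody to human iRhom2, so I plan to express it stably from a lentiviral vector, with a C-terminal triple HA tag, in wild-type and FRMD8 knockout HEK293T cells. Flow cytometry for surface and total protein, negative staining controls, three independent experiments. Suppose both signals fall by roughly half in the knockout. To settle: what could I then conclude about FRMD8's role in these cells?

If this experiment gave a wrong answer despite clean staining controls, the fault would probably lie in how the protein was supplied. Detection itself is sound: iRhom2 has a cytoplasmic N-terminus and seven transmembrane segments, so its C-terminal tag faces outwards and is accessible on intact cells.

One possibility is that overexpression creates an artificial need for FRMD8. Excess iRhom2 can accumulate in the endoplasmic reticulum or outnumber its partners. However, the knockout is being compared with cells containing only endogenous FRMD8, so surplus iRhom2 would tend to go unprotected in both lines, shrinking the difference. Creating a twofold effect would require FRMD8 to protect much of the excess while being irrelevant at normal levels. That is unlikely, particularly when the surface pool, which has passed export quality control, falls too. Overexpression is more likely to affect the size of the effect than its existence.

The other step invisible to staining controls is transduction. A knockout line making half as much transgene message would give the same pattern, and restaining the same lines would not reveal it. This is a real risk with single transduced clones or unmatched infections, but a modest one for selected pools made in parallel with one virus stock at low multiplicity, where most cells carry one copy and integration effects average out. Comparable transgene mRNA, or recovery on restoring FRMD8, would confirm the match.

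With comparably transduced lines, the result would support the conclusion that FRMD8 is needed to maintain normal total and surface levels of tagged iRhom2 in HEK293T cells. Since the promoter is heterologous, this points to post-transcriptional control, with stabilisation the likeliest explanation. The parallel falls give no evidence of a separate trafficking defect. A chase experiment would be needed to claim a shorter half-life, and the effect on endogenous iRhom2 need not be exactly twofold.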